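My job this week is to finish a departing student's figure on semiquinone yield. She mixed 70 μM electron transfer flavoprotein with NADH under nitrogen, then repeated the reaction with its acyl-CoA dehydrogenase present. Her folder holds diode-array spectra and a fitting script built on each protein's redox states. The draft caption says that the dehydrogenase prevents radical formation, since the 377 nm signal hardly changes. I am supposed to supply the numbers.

I cannot support that caption yet. Her script allows for NADH loss and hydroquinone formation, but it treats the semiquinone spectrum as fixed. Docking onto the dehydrogenase could make each radical absorb less while more radicals form. With a difference coefficient of 6 mM⁻¹ cm⁻¹ and a 1 cm path, a missing 0.05 absorbance would cost me about 8 μM.

The numbers should come from electron paramagnetic resonance (EPR). I will freeze both reactions at matched endpoints, along with resting protein for background. Their double integrals go against standards of known spin concentration, all recorded at the same nonsaturating settings.

To explain the trace, I will titrate the flavoprotein anaerobically with dithionite to its highest 377 nm peak, then introduce dehydrogenase alone at her concentrations. If absorbance quickly falls below the dilution-corrected sum of the parts, with the spins conserved and the dehydrogenase unreduced, binding is the likely cause.

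This behavior is known from only one pair of proteins. I will write that binding helped mask accumulation only if my own controls show it.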